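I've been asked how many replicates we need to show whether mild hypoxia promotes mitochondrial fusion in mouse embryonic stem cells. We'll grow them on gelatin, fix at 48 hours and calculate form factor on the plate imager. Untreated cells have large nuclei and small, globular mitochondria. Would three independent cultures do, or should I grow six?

Before choosing, I notice that we'd be naming a process from a shape. Anything else that makes that shape gets counted too, and replication just repeats the mistake. Gas detectors that map radioactive particles have this trouble: dust and air pockets also make spots, probably by electrical discharge, and swell the count.

My false spots would be dividing mitochondria. Globules sit near the lowest possible form factor, 1, while two touching circles score 2. Six cultures could agree beautifully on "fusion" while the organelles were breaking up. In macrophages a rise can accompany fragmentation, probably through budding. For stem cells I can only suspect it.

Since dots can score higher whether they lengthen or bud, size has to establish the direction. I'll start with three cultures to estimate variability, each with sister wells fixed for electron microscopy at 48 hours. I'll measure maximum Feret diameter, the greatest edge-to-edge distance, on 100–150 profiles per condition and compare distributions. A higher score with smaller profiles will go down as "consistent with fragmentation". To write "elongation", I'll need longer profiles and continuous tubules.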